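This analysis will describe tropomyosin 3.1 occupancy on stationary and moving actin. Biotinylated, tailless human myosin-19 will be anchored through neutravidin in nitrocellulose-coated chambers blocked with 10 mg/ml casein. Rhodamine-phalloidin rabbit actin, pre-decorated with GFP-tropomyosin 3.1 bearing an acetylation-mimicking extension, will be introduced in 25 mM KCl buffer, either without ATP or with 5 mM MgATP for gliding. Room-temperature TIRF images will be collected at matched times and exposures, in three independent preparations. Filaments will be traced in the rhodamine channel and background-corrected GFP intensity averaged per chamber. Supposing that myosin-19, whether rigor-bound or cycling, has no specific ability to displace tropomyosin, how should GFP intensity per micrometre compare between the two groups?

GFP intensity per micrometre will be read as a measure of tropomyosin occupancy, with the three preparations as the replicates. A lower signal with ATP could be misleading if gliding on any motor shed the tagged tropomyosin or made it hard to detect. That would require movement itself, or the added nucleotide, to weaken binding or dim the signal substantially.

Neither is likely here. Tropomyosin forms a continuous head-to-tail strand along actin, the acetylation mimic strengthens those contacts, and tropomyosin-decorated filaments ordinarily glide with their coat in place. Viscous drag at gliding speeds is negligible. Adding 5 mM MgATP raises the ionic strength modestly, but the buffer remains mild, and magnesium tends to favour tropomyosin binding. Some tropomyosin may dissociate after dilution into the chamber, and some GFP will bleach, but both groups experience this over matched times and exposures.

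Detection should also be comparable. Both sets of filaments are held on the same motor layer, well within the evanescent field, and movement during a short exposure mostly shifts signal along the filament's own axis. Tracing in the rhodamine channel means that filaments are included regardless of their GFP brightness.

If myosin-19 has no specific displacing activity, GFP intensity per micrometre should therefore be about the same on stationary and gliding filaments, giving a ratio near one within the variation between preparations.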